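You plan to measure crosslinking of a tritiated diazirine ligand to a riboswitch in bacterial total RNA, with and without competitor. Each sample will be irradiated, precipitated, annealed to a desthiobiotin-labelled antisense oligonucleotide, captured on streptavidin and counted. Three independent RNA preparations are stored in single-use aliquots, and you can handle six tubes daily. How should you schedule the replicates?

Model answer. Repeated thawing is the obvious worry, but single-use aliquots remove it.

The plan also combines an affinity handle with a reaction that makes passing contacts permanent. A handle can bring attractions of its own, which then get recorded as the ligand's. Desthiobiotin built into a photoaffinity probe can capture enough unrelated RNA to hide a target, probably through weak binding by the tag or linker, and replication would only reproduce that bias.

For this to happen, however, the handle must be on the probe during irradiation. Here it is on an oligonucleotide that arrives afterwards, so it cannot influence where the ligand crosslinks.

Use an ordinary blocked design. Give each preparation its own day, with three competed and three uncompeted tubes in random order. Average the technical repeats, and analyse the three days as independent pairs.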